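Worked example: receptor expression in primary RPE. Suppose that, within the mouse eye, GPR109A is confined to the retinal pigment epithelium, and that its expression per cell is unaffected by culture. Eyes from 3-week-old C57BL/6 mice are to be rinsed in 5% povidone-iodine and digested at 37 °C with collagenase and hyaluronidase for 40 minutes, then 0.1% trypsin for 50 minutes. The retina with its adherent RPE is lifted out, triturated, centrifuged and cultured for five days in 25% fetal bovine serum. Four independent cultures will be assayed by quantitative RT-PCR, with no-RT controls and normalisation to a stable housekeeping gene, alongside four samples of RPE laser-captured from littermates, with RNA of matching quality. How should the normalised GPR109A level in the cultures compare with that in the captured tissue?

Normalised qRT-PCR measures GPR109A transcript relative to housekeeping transcript from every cell in the sample. Unchanged expression per RPE cell will therefore give matching results only if the two preparations are similarly pure.

Laser capture should yield mostly RPE. For the cultures, the question is whether enough other cells come along to matter. A few stray retinal cells would not, but here the whole retina is lifted out and triturated with the RPE, and no step separates them. Centrifugation simply pellets both. The RPE is a single layer of roughly tens of thousands of cells per eye, whereas the neural retina contains millions, including Müller glia that themselves outnumber the RPE.

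Five days of culture will change those proportions. Many neurons will die or fail to attach, while RPE cells will attach and divide. However, Müller glia also survive and can proliferate in rich serum, so these conditions cannot be relied on to purify the RPE. A substantial non-RPE population is likely to remain.

Under our assumption, those cells contribute housekeeping RNA but no GPR109A. If RPE supplied a quarter of the housekeeping transcript, for illustration, the culture would read about a quarter of the captured value, a shift of two cycles in ΔCt. The actual factor depends on which cells survive. Clean no-RT controls and matched RNA quality cannot reveal this dilution, and all four cultures will share it.

For a fair comparison, peel the RPE sheets away from the neural retina before trituration, and check the cultures by staining for an RPE marker such as OTX2 together with cytokeratin, and for glia with GFAP or glutamine synthetase.

As the protocol stands, normalised GPR109A should be lower in the cultures, probably substantially, because retinal cells dilute the RPE signal even though each RPE cell's expression is unchanged.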